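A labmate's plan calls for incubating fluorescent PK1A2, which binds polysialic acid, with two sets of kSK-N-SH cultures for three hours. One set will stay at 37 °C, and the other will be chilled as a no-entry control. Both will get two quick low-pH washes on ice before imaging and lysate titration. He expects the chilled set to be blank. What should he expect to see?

He should expect fluorescence and plaques from the chilled set too, along with altered cell morphology. Cold inhibits entry but allows binding, and acid washing leaves PK1A2 on these cells. Residual surface phage will also inflate apparent uptake in the warm set.

The plan needs a different strip, adopted in full. He should wash twice with medium, apply medium containing 1 mg/mL polysialic acid for three five-minute periods in a 37 °C, 5% CO₂ incubator, and finish with five PBS washes. He can then expect no visible surface phage, apparently normal cells, and phage-containing vesicles in the warm set. Some vesicles may appear in the chilled control, since uptake starts within 15 minutes of warming.

For titration, he should trypsinize briefly, collect the cells at 400 × g for four minutes, and give two further PBS washes. Matched, unlysed cells should yield far fewer plaques than cells lysed under conditions that preserve infectivity.

Revise the plan to use this procedure, with uptake calculated as the lysed count less the unlysed count.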